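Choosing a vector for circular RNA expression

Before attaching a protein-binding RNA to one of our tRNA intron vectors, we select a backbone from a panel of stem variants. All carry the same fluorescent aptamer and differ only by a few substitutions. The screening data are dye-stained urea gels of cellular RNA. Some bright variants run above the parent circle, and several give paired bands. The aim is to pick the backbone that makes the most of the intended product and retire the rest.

Sequence the circle junction of the parent and every shifted or split candidate before rejecting any as mis-spliced. Circles can remain folded in urea, so substitutions alone may slow them, and one junction may appear as two bands. Selecting by band position could discard your best vector.

1. Draw up the intended circle for each backbone using the normal cleavage sites. This supplies a reference and shows which substitutions enter the circle, where they might affect its shape.

2. Make cDNA and run PCR with divergent primers. A ladder whose rungs differ by one circle length supports a circular template, because it reflects repeated copying around the ring.

3. Sequence across the junction and align to that backbone's precursor. This step decides eligibility. Retained exon bases or missing intron bases mark an unintended product, whereas a parental junction keeps the candidate in contention wherever it runs. For paired bands, sequence each excised band or several clones, as pooled reads can conceal a minority product.

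4. Score eligible backbones by circle / (circle + precursor), using signals from the same lane and biological replicates. Also express each signal relative to a loading control. A backbone with an unstable precursor can score well while making little circle.

5. Verify brightness before trusting the ranking. Run in vitro transcripts of the precursors, apply aptamer dye followed by total RNA stain, and compare the dye-to-stain ratio with the parent's. A drop suggests aptamer misfolding and makes that score unreliable.

6. Choose a backbone with the intended junction and high circle yield. Log unsequenced shifts as "slower, cause unknown." For those with matching junctions, enter "no splice-site change detected" and list conformation or modification as possible causes.

Evidence for such shifts is limited, and no shift size is known to be safe. Some substitutions may truly relocate a cut, so one variant's result cannot clear another.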